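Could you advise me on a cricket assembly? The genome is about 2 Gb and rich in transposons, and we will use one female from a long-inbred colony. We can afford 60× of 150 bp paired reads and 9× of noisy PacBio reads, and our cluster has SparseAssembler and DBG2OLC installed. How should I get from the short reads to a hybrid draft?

Take most care at the handover between the programs, where you choose the reference points by which other data will be aligned. Such points help only if each marks one real place. Those shared by many places invite false matches, so a larger collection can be a worse one.

DBG2OLC overlaps long reads by the contigs they share. Your transposons will probably collapse into unusually deep contigs that connect unrelated reads, and erroneous or tiny contigs add little. Handing over everything could cost you both length and continuity, although that needs testing in a cricket.

Build unscaffolded contigs, then graph their depth against their length. Read the single-copy depth from the cluster of long contigs, rather than assuming 60×. Drop anything under about 300 bp, or outside roughly half to 1.5 times that depth. Losing most of the contigs and around 40% of the bases is compatible with a bigger, less fragmented result. Give the survivors to DBG2OLC with long reads of at least 1 kb, and measure your gain against an otherwise identical unfiltered run.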